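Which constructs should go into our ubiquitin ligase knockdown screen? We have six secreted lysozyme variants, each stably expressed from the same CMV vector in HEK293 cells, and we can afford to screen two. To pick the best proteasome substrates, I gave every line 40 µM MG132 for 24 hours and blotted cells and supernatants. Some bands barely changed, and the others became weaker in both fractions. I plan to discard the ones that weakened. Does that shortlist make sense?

Bands that weaken in both cells and supernatant after a day at 40 µM suggest reduced synthesis. Such treatment can deplete even CMV-driven mRNA and cut protein severalfold. Your ranking may therefore reflect transcript loss in each line, and you could discard a real substrate.

Before choosing, measure transgene mRNA in all six lines with and without drug. Use DNase, controls lacking reverse transcriptase and stable reference genes, and calculate 2^(−ΔΔCt). Wherever transcript and protein both fell, mark the variant as unresolved. An unchanged band could also hide reduced synthesis offset by stabilization. Check pellets for aggregated protein.

Next, try 1–10 µM for 2–8 hours, and take the mildest condition that accumulates polyubiquitin without reducing viability or transcript. Run a short chase, following both cells and medium. Screen the two variants whose loss is most clearly slowed by both MG132 and epoxomicin.

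This reversal is thinly documented and may involve toxicity. MG132 can also raise CMV-driven expression, so let your own RNA measurements establish what happened.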